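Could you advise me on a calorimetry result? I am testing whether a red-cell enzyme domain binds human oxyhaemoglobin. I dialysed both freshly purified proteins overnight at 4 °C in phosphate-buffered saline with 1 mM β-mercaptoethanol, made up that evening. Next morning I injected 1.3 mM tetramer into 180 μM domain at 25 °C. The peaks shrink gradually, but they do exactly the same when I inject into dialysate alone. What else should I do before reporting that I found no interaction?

Your next experiment should be at a different temperature. A result like yours calls for remaking the samples when millimolar oxyhaemoglobin has stood overnight without reductant, because binding can then be lost, probably through oxidation of surface residues. Your dialysis contained fresh β-mercaptoethanol from the start, so you can follow the ordinary procedure for a negative titration.

1. Integrate both runs and subtract the dialysate control, injection by injection. The shrinking peaks are expected, because tetramers separate into dimers on dilution and do so less as haemoglobin accumulates in the cell. If the remainder is small and constant, do not fit a binding curve to it.

2. Prepare samples in the same way and repeat at, for example, 15 °C, keeping your concentrations and using 2 μL injections. Binding enthalpy usually changes with temperature, so an interaction that is nearly silent at 25 °C may become visible.

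3. Record a full control at the new temperature too, since the dissociation heat will also change. If subtraction reveals a saturating curve, fit the affinity, enthalpy and stoichiometry. One domain per αβ dimer would appear as 0.5 tetramers per domain.

4. Test binding by a technique that does not depend on heat. Immobilise the domain, incubate it with dilute haemoglobin, wash briefly and examine the eluate on a gel. Include empty beads and a known haemoglobin binder as controls. If you can label the domain, NMR is useful for weak complexes that would be lost during washing.

If everything is negative and the positive control works, report no detectable binding, stating the buffer, concentrations and temperatures. If only the pull-down or NMR is positive, report an interaction whose heat could not be resolved above the haemoglobin background.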